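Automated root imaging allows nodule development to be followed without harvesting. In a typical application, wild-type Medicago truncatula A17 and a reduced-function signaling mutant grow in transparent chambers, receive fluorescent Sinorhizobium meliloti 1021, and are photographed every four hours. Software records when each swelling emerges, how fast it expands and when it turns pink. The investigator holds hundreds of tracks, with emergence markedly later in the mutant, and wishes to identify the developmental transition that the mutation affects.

Frequent imaging measures a delay precisely, but the delay still belongs to a particular host and bacterium. Strain 1021 is a relatively ineffective symbiont of A17. A weak mutant may stall early with it, yet start promptly and falter later with a better partner. Wild-type emergence can look ordinary in both cases, so neither the controls nor additional tracks will reveal the difference. The design needs a second, highly compatible strain.

1. Assign each genotype to chambers receiving either 1021 or S. medicae WSM419 at the same cell density. Image all four groups in one run, with positions randomized and a null mutant included where available.
2. On companion plants, stain lacZ- or GUS-marked bacteria at about three days to assess curling and infection threads. Timely swellings do not guarantee normal infection.
3. Extract separate totals for primordia, white nodules and pink nodules at roughly 4, 10 and 18 days, adjusted to wild-type progress. Verify young primordia by microscopy.
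4. For each transition, calculate the lag within each strain as mutant time minus wild-type time. Then estimate the lag with 1021 minus the lag with WSM419, with a confidence interval. Treat plants as the replicates, and retain those that never reach the transition as censored observations.
5. Examine what the camera misses. Assay acetylene reduction near three weeks, in nanomoles of ethylene per milligram of nodule per hour, and report the percentage of pink nodules beside it. Section pink WSM419 nodules near four weeks for starch, symbiosome organization and uninfected cells. Weigh dried shoots from potted companions near eight weeks.

Interpretation rests chiefly on step 4. A transition impaired with both symbionts is attributable to the allele in this growth system, while a lag that changes is reported as strain-dependent. The effect has been little explored across alleles and hosts, so its size must be measured for each mutant.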